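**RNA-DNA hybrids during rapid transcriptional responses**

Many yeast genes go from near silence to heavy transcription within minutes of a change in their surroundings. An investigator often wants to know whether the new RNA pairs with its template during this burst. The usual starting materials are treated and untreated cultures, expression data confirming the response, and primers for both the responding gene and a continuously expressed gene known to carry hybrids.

The decisive choice is to fix the cells before collecting them. The customary assay, S9.6 immunoprecipitation of purified DNA (DRIP), sees only hybrids that outlast extraction and digestion. It can miss acutely induced ones altogether, probably because they are unstable. Recovering the continuously expressed gene shows only that its own hybrids survived.

Use R-ChIP instead. Express FLAG-tagged RNase H1, which binds hybrids in the cell, and apply the stimulus. Add formaldehyde to 1% for 10 minutes at the culture temperature, then quench with glycine. Lyse, sonicate, reserve an input sample and precipitate with anti-FLAG beads. Reverse the crosslinks and measure recovery by qPCR.

A convincing signal increases on induction and stands above both an intergenic region and an induced empty-vector culture. The latter is essential because heavily transcribed genes give spurious ChIP signal. Report percent input, since stress may repress reference genes.

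Enzyme occupancy is indirect evidence, and excess active enzyme can remove some hybrids. How widely R-ChIP outperforms DRIP is unproven, so try both at a new locus.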